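Destroy the gene-activating cofactors CBP and p300, see an introduced protein still binding chromosomes, and you might call them dispensable. Yet their removal can raise production of that protein, possibly hiding weaker binding. Whenever a treatment touches the machinery that supplies a signal, it can distort the answer.

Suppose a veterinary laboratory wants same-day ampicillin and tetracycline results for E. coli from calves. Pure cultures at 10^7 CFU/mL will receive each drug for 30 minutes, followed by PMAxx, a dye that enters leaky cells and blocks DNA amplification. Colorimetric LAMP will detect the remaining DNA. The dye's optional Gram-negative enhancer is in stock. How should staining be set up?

Here too the signal passes through a step that treatment can alter separately from the outcome of interest. Dye entry stands between survival and its readout, much as protein supply shapes the binding signal. Leaky survivors will seem susceptible, and inhibited but sealed cells resistant.

After ampicillin, the enhancer can silence even resistant E. coli, possibly because their walls are stressed. Live and heat-killed controls miss this, having met no drug. Tetracycline instead needs the enhancer, although both findings rest on few strains. For each drug, therefore, expose known resistant and susceptible strains and try 25 µM PMAxx with and without 1× enhancer. Keep the condition that leaves resistant cells near the live signal and turns susceptible cells negative.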